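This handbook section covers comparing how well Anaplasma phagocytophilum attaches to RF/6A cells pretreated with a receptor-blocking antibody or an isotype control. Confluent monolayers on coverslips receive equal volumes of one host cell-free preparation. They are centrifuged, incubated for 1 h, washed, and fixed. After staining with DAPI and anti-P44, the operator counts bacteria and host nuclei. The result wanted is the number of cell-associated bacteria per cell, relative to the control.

Counts in these cells become misleading when infection runs past about 18 h, because vacuoles then empty and seed secondary ones. Next-day titrations therefore need 105 µM chloramphenicol at 16 h. These coverslips are fixed at 1 h, long before any progeny can be released, so count them in the usual way without the drug.

1. Use the bacteria as soon as they are prepared, and inoculate both conditions together. Free bacteria lose about half their infectivity in an hour in warm medium, so staggered additions would make the inocula unequal.
2. Inoculate at least two coverslips per condition, and leave another uninfected. Duplicates reveal handling variation, while the uninfected coverslip shows background staining.
3. Centrifuge at 1,000 × g for 3 min, then incubate for 1 h at 37°C with 5% CO₂. The spin brings bacteria into contact with all the monolayers at the same time.
4. Wash twice with warm buffer, treating every well alike. Loose bacteria would otherwise be scored as attached.
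5. Fix immediately in ice-cold methanol for 10 min. This ends the interaction at the same point in every well.
6. Stain with anti-P44 and DAPI, and accept only bacteria positive for both. Requiring two signals helps exclude debris.
7. Code the slides, then count bacteria and host nuclei in at least four fields per coverslip. Choose fields without looking at the P44 channel, so that bright areas do not attract the counter.
8. Divide bacteria by nuclei for each coverslip, and average the duplicates. Divide the treated mean by the control mean and multiply by 100 to obtain the percentage of control.
9. Repeat with independent preparations, because fields on one coverslip are not biological replicates.

Report the result as cell-associated bacteria. This stain does not distinguish surface-bound from newly internalized organisms, or live from dead ones.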